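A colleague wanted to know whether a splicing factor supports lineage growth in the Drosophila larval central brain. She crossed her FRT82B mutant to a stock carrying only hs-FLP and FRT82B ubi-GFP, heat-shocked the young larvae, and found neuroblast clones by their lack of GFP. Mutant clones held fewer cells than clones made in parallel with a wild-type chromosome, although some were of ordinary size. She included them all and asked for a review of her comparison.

Such clones arise when mitotic recombination gives a daughter cell two mutant arms and no copy of the marker. Extra verification is needed when central brain clones are identified by release from GAL80, because neuroblasts can heritably switch off intact tub-GAL80 and become labeled while still heterozygous. Her cross contains no GAL80, and loss of ubi-GFP already reports genotype independently of GAL4. The comparison can go ahead as planned. She should keep the ordinary-sized clones and report both size distributions.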